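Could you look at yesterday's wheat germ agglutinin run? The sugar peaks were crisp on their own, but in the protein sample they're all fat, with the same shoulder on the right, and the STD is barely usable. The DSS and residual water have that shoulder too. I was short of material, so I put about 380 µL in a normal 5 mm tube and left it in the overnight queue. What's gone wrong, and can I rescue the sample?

This is almost certainly poor shimming caused by the short sample, and your protein is probably fine. A shoulder shared by sugar, DSS and water means an uneven field, since binding wouldn't distort them all alike. At 380 µL, the ends of the liquid sit too close to the coil for automatic shimming to cope.

You can rescue it in one of three ways:

- The easiest is to top up to 550 µL with the same buffer. The dilution costs about 30% of your signal, or somewhat more in the STD, so double the scans and include sugar in the added buffer to maintain its concentration.
- To keep the concentration, transfer it to a D2O-matched Shigemi tube, which needs about 300 µL, with no bubble under the plunger.
- A 3 mm tube needs only about 180 µL and works particularly well for salty samples on a cryoprobe.

Remove any bubbles, set the depth with the gauge, and allow ten minutes for the temperature to settle. Load a standard shim set before gradient shimming, because yesterday's values will be a bad starting point.

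Check a quick proton spectrum before requeuing. DSS should be symmetric and around 1 to 2 Hz wide. If the shoulder persists, spin out any particles and change the tube. If DSS sharpens but the sugar stays somewhat broad, that is probably binding, so go ahead with the STD.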